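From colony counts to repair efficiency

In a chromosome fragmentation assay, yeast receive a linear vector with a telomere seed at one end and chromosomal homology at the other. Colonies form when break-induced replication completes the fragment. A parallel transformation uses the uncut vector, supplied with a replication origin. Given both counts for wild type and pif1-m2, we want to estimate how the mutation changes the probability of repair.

The circle still contains the seed. With equal DNA and plating-corrected counts, linear colonies are L = kUB and circular colonies are C = kUM, where k is a constant, U competence, B repair probability and M plasmid establishment. Thus L/C = B/M, which compares repair only if strains share M. In pif1-m2, a seeded circle's M can approach zero, making the ratio inflated or undefined. Therefore obtain C from a seed-free CEN/ARS plasmid with the same marker. Changing plasmids changes M, so remeasure wild type too. Evidence covers one S288C vector, so pilot both circles.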